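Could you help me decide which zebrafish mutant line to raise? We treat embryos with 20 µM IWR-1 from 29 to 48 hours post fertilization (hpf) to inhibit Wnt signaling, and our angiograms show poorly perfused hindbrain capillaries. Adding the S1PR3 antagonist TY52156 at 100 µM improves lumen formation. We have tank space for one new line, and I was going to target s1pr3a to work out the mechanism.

Your better candidate is s1pr1. TY52156 is an S1PR3 antagonist in mammals, but at your concentration it behaves as a selective S1pr1 blocker in zebrafish. That assignment comes from limited phenotypic evidence, so verify it before committing months to a line.

1. Check expression. Brain capillaries mainly express s1pr1 and s1pr5a.
2. Inject separate batches of one-cell embryos with mRNA for s1pr1 (150–300 pg), s1pr2 (20 pg), s1pr3a (300 pg) or s1pr5a (300 pg). Tune each amount to give a consistent phenotype.
3. Divide every batch between TY52156 and vehicle from 5.5 to 24 hpf, then score the proportion affected. Rescue confined to the s1pr1 batch supports selectivity among these four.
4. Repeat your IWR-1 experiment after transient CRISPR knockout of the receptor you identified. For s1pr1, expect partial recovery of lumens. Raise the line if drug and knockout agree.

Other catalog drugs offer no shortcut by elimination. VPC23019 at 50 µM seems to inhibit all four receptors. JTE013 at 50 µM fails to rescue S1pr2 overexpression, so a negative result with it would not exclude S1pr2.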